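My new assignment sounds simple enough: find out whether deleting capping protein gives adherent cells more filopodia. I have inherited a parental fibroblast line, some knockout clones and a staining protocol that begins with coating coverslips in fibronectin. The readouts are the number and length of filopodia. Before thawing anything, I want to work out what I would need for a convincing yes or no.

A no is the harder answer to defend. If I saw no increase on fibronectin, either the deletion does not induce filopodia or firm attachment is suppressing them. Knockout fibroblasts can fill with stress fibers and focal adhesions on that coating, yet bristle with filopodia where they barely stick. Perhaps spreading pulls the membrane too taut, though that remains a hypothesis.

The surface therefore has to be a variable. I will make plain glass and poly-L-lysine my primary conditions and retain fibronectin for contrast. The parent and at least two clones go on each, at low density and in the same medium. I will fix gently as soon as all have attached and parental spreading has leveled off, since deposited matrix could erode the contrast.

For number and length, I will take knockout minus parent within each surface and ask whether the gap widens as adhesion weakens. Its likely size is unknown. Vinculin staining will reveal enlarged adhesions, and live imaging will tell me whether the projections really grow outward. My answer will specify the surface.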